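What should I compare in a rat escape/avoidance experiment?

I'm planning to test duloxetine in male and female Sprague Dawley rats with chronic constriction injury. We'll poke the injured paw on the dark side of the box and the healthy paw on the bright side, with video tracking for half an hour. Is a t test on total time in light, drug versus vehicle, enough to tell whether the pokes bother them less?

**Best answer:** Look at the vehicle rats, one sex at a time, before running that test. In C57BL/6J mice, males increasingly move into the light while females can show no detectable climb. That is known for one protocol, 11 days after spared nerve injury, so treat it as something to check in rats. Session totals could hide it, and including animals with no measurable rise could shrink your apparent duloxetine effect.

Plot every rat's percent time in light in six five-minute blocks, noting where it starts. Take block six minus block one. For each sex, ask whether the confidence interval for the mean vehicle change sits wholly above zero.

A climb alone won't tell you that the rats are escaping the pokes, since they might just be getting used to the box. A flat line doesn't rule out avoidance either. Either claim needs injured, unpoked rats of the same sex for comparison.

Where the vehicle interval clears zero, report the duloxetine-minus-vehicle difference in change, with its interval. Where it doesn't, show the curves and label the drug result inconclusive.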